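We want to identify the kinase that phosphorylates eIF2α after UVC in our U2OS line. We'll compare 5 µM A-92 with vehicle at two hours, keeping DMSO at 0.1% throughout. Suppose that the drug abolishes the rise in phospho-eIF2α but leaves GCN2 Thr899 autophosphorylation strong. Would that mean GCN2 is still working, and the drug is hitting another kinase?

Best answer: Solvent effects are the usual first objection, but your DMSO is matched.

The weaker link is treating one surviving output as proof of full function. Lenient assays can miss severe impairment. Defective bacterial plasmid partition proteins, for example, keep plasmids almost stable in one genetic layout and lose them rapidly in another. The reason is unknown, so only the pattern carries over.

Thr899 could be your lenient assay, possibly because a mostly inhibited kinase can still modify itself. You would then dismiss GCN2 just when the drug had blocked its signalling.

A-92 can prevent GCN2 from phosphorylating eIF2α at doses that spare Thr899. Other groups' results vary, so check that GCN2 knockdown also suppresses the rise. Then titrate twofold from 1.25 to 20 µM, including unirradiated cells, since high doses can induce phospho-eIF2α. Base your assignment on the lowest dose that flattens the UV response in phospho-Ser51 over total eIF2α without increasing that ratio on its own.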